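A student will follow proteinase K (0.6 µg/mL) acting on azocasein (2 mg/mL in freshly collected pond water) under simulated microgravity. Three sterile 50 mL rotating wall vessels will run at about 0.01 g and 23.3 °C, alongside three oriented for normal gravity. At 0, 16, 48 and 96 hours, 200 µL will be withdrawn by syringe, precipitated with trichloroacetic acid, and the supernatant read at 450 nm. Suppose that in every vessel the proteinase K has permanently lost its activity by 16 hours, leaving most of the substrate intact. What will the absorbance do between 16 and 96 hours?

Let's ask what the assay actually sees. Trichloroacetic acid precipitates intact azocasein and leaves small dyed fragments in solution, so we measure cleavage by any protease. The method is built for short incubations in clean buffer, where the added enzyme is the only protease and nothing has time to grow. Under those conditions, dead enzyme gives us a plateau.

Does our liquid meet those conditions? The vessels are sterile, but we fill them with fresh pond water, with no sterilizing step described. That brings in roughly a hundred thousand to several million bacteria per mL, commonly including protease secretors. We then give them 2 mg/mL of protein, gas exchange and four days at 23 °C. With doubling times of a few hours, they can become dense within a day or two. Most of the substrate is still available, and they need only match a small dose of proteinase K to matter, which they could easily do.

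Could cloudiness also raise the reading? Cells should mostly come down with the acid precipitate, so scattering should be minor. The dyed peptides they release will stay in the supernatant.

So we should expect the absorbance to keep rising in both orientations, perhaps after a lag, with a clear increase by 48 to 96 hours that levels off if substrate runs out. That would mimic surviving proteinase K, and any gravity difference could reflect microbial growth. We should filter the pond water at 0.2 μm, use sterile substrate, sample aseptically, and run enzyme-free vessels in both orientations to measure any remaining background proteolysis.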